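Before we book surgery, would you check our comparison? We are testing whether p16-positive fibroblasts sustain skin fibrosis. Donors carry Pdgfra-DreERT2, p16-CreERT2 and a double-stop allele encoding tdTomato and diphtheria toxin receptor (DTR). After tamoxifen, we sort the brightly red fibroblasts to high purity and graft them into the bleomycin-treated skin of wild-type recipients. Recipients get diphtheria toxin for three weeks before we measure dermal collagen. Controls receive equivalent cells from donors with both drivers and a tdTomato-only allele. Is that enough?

Yes, that comparison suits your question. Two-driver ablation needs a different control when toxin is given to an animal in which the broad driver has removed one stop throughout an abundant lineage. Leak through the remaining stop could then sensitize many bystander cells, and weeks of dosing could cause fibrosis. In that setting, the first choice is the broad driver plus DTR, given tamoxifen and toxin.

Your toxin goes to wild-type recipients. Their own fibroblasts have no DTR allele, and the cells you graft have already lost both stops and are the intended targets. The large population sitting behind one stop is left out at the sort, so you have no need for a Pdgfra-DreERT2;DTR group.

Go ahead as planned. Treat both sets of donors with the same tamoxifen schedule, sort them alike, and graft equal cell numbers into randomly assigned recipients. Give both groups identical bleomycin and toxin, which accounts for any effects of the toxin itself. Confirm that both grafts take and that only the DTR grafts are depleted, then measure collagen blind to group.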